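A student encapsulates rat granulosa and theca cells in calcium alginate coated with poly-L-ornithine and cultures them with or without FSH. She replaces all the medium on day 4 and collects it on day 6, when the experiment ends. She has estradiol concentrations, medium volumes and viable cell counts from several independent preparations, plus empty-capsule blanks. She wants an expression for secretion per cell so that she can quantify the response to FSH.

Start by balancing the hormone accumulated against the hormone secreted. N cells secreting at average rate q for time t release qNt. In volume V, this raises concentration C above the blank B, giving q = V(C − B)/(Nt), assuming little remains in the capsules. After about 40-60 days in animals, calcium-gelled capsules can lose estradiol output despite viable cells. That finding varies among labs and calls for weekly checks in long implant experiments. These capsules spend just six days in culture, so use t = 2 days and compare q between conditions within each preparation.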